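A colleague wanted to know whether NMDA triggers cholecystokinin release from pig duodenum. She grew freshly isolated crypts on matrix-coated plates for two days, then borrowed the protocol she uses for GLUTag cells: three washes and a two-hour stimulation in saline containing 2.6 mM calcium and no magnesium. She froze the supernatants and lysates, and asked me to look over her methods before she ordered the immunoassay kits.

These are attached primary crypts in magnesium-free saline. Omitting Mg²⁺ unblocks NMDA receptors, but crypts can detach quickly, even with calcium present and in a buffer GLUTag cells tolerate. Crypts lost during stimulation shrink the lysate and inflate percentage release. I advised repeating with 1.2 mM Mg²⁺ throughout. Evidence for detachment is thin, so she should try 0.6, 0.3 and 0.1 mM on spare wells, counting the same fields before and after full handling. She should stimulate with less only if attachment, leakage and control secretion match those at 1.2 mM.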